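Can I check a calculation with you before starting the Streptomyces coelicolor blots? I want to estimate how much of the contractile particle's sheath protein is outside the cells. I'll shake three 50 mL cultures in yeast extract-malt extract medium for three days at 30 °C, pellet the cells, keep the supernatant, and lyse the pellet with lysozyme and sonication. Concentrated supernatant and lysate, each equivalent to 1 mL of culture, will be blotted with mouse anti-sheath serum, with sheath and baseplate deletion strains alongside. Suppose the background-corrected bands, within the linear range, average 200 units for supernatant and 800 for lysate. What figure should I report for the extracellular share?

Report about 20%, from 200 ÷ (200 + 800). Both lanes represent 1 mL of culture and are in the linear range, so the signals add directly, and the sheath deletion checks the band's identity.

Could lysis be inflating that? Ordinary pelleting should break very little of this thick-walled mycelium, nowhere near enough to spill a fifth of its contents. Some hyphae will die over three days, but the sheath they release really is outside the cells, which is what you're measuring. That would matter only if you claimed active secretion. Calculate the percentage for each culture, then give the mean and spread as the extracellular share at three days.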